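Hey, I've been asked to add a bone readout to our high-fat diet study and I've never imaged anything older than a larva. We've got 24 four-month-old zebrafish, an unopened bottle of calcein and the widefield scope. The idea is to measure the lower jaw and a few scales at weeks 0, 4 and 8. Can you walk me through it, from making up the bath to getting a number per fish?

You'll stain the fish live, image them under anesthesia and compare each with its own baseline. Practice on a few spare adults first, and check that your animal protocol covers repeated anesthesia and scale removal.

- Dissolve 1 g of calcein in 500 mL of deionized water for a 0.2% bath. It is acidic, so add NaOH gradually until it dissolves and reaches pH 7.0 to 7.4. Make it fresh, protect it from light and warm it to 28°C.
- Let fish swim in it for 10 minutes, then give three 10-minute rinses in system water. Image the next day to reduce background, keeping that delay constant.
- Anesthetize one fish at a time in about 160 mg/L buffered tricaine. Record sex, weight and standard length, then place it belly up in a wet, slotted sponge.
- Photograph the jaw with the GFP filter and a 2x to 4x objective. Choose an exposure that puts bright bone at about half the camera's range, then keep it fixed and save raw files.
- Take a reflected light image too, in both sexes, to map the breeding tubercles, a disc and a row of skin spikes on each side of the jaw. Their dead caps take up calcein and are periodically shed, which can mimic a change in bone.
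- Pluck three to five scales from a defined flank region with fine forceps and mount them in water. Return the fish to clean water within about three minutes and watch it recover. Use a neighboring patch next time, because regenerating scales stain unusually brightly.
- In Fiji, with filenames blinded, outline the dentary and a nearby background region. Keep both clear of anywhere tubercles appear at any session, stained or not, and of their glow. How much they add is uncertain, so compare values with and without them in your practice fish.
- Subtract background from the dentary's mean intensity. Measure scale intensity and area, then average across scales. This gives one jaw value and one value per scale measure for each fish.

Compare changes from week 0 between diets, accounting for length and tank. Use several tanks per diet, and identify individuals by stripe photographs or elastomer tags. Photograph a fluorescent reference slide each session to catch lamp drift.

Calcein reflects mineralizing surface and carries over between sessions, so don't report it as density. If jaw readings are noisy, lean on the scales, or add micro-CT at week 8.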